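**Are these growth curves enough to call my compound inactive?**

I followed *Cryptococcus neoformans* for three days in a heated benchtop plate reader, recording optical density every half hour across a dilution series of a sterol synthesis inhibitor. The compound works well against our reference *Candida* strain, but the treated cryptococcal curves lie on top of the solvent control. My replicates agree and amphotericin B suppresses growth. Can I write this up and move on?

Writing "inactive" now would turn a result about room air into a claim about the species. Unless your reader has gas control, the cells saw roughly 0.04% CO2. In a host they would see around 5%, which changes their membranes and can sensitize them to drugs that disturb lipid synthesis. Tight curves and a working amphotericin control cannot rule that out.

The essential fix is to rerun the experiment with and without 5% CO2.

1. Fill twin plates with doubling dilutions, say 0.125–64 µg/mL if the compound stays dissolved. Use RPMI 1640 with 165 mM MOPS at pH 7, and skip serum and Tween 80. Give each plate blanks, solvent controls and a fluconazole row to gauge the CO2 response.
2. Split one cell suspension between them, ending at 1,000 cells/mL in 200 µL. Use breathable film, since an airtight optical seal defeats the purpose.
3. Grow one in air and the other in CO2 for 72 hours, both at 35°C. If you lack a gas module, use two incubators and take readings at intervals. Keep shaking and handling the same.
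4. Make sure the pH stayed put and the solvent controls grew well. Some isolates lag in CO2, so judge treated wells only against controls on their own plate.
5. Alongside the curves, note the lowest concentration that leaves a well visibly clear at the end. That is your MIC. Divide the value in air by the value in CO2, using your top concentration and a "greater than" sign if nothing clears in air. Believe a factor of four or more once it repeats.

Write up both conditions. Carry on if potency in CO2 is near your *Candida* figure, and move on if both plates are negative. The effect is known only for triazoles and one fatty acid synthesis inhibitor, so yours may not shift, and a shift would not prove that it treats infection.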